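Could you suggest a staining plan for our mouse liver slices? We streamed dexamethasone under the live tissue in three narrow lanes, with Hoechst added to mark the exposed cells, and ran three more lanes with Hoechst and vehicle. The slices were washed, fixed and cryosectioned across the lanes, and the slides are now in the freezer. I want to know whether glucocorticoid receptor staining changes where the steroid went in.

Photograph the Hoechst before any buffer or mountant touches those slides. The dye can stay in place through fixation and cutting, then spread to every nucleus on wetting, erasing your lanes even without DAPI.

Warm the slides in a closed box with desiccant, air-dry them in the dark, and image the lanes and tissue outline without a coverslip. Then stain for the receptor, align the images by edges and vessel openings, and transfer the lane positions from the dry image. The spreading is known qualitatively from tumor slices, so check liver by imaging a spare section dry and then wet.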